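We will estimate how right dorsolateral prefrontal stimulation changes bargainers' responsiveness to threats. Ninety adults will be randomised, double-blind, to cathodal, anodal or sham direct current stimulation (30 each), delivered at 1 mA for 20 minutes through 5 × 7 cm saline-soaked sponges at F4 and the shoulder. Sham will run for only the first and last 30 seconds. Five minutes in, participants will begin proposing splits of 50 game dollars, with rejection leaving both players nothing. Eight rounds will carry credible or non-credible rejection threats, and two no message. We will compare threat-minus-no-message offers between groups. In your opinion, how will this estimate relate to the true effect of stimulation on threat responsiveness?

Besides polarising cortex, current through saline sponges causes tingling, which could distract participants or reveal their allocation. However, 1 mA over 35 cm² is only about 0.03 mA/cm², and sensation usually fades substantially within the first few minutes. The brief sham should be reasonably convincing to people experiencing just one condition, and residual itching would have to affect threat rounds selectively to bias the contrast. The shoulder electrode also avoids placing an opposing electrode over another cortical area, although the field will extend beyond the tissue under F4.

Stimulation could also change general willingness to take risks, making proposers offer more or less to avoid rejection. A shift shared by all rounds cancels when each person's no-message offers are subtracted. Distortion would require a large shift that pushed offers against a limit, such as the even split, which is unlikely with such mild stimulation. If altered caution acts more strongly under threat, that is itself a change in threat responsiveness, although its psychological cause would remain open.

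The estimate should therefore be approximately unbiased for this montage's effect on threat responsiveness, averaged over the credible and non-credible threats presented. With 30 people per group and two baseline rounds, it could fall noticeably on either side of the truth, and only differences of roughly 0.7 standard deviations or more would be reliably detected.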